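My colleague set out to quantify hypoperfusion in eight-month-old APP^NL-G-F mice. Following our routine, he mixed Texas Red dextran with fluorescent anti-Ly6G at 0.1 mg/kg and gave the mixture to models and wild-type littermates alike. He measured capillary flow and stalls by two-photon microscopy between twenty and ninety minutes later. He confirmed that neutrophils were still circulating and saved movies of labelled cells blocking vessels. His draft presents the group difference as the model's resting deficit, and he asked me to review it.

The main weakness is that every measurement followed the antibody. A dose too small to remove neutrophils can still raise flow in these mice, probably because binding Ly6G reduces integrin-mediated adhesion. The model has roughly ten times as many blocked capillaries as wild-types, so the same injection can help it while leaving controls unchanged. His blood counts address only depletion, and his movies cannot show the cells that were released.

The low-dose evidence is limited to one model, the mechanism is inferred, and other laboratories' findings are mixed. He should establish what happens in his own preparation, as follows.

1. Most importantly, record flow in age-matched mice with dextran alone, and report that comparison as the resting deficit.
2. Score baseline stalls from dark, unmoving cells in the fluorescent plasma. Give anti-Ly6G only afterwards, for identification, bearing in mind that later stalls may be fewer and shorter.
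3. Revisit the same vessels from twenty to ninety minutes after injection in both genotypes. Include vehicle or isotype animals to capture drift, and test whether treatment interacts with genotype.
4. Use the drift-adjusted fractional increases, a in models and w in wild-types, to reinterpret the existing deficit d. The untreated deficit is about 1 − (1 − d)(1 + w)/(1 + a). Purely as arithmetic, d = 0.16, a = 0.12 and w = 0 would give 25%. Propagate the errors in all three inputs, and see whether the answer matches the baseline deficit from step 1.
5. If no more mice are available, describe the result as the deficit after anti-Ly6G and state that it is likely to be too small.

He should not take a correction from another paper or scale one down from a higher dose, because the response need not be proportional to the amount injected.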